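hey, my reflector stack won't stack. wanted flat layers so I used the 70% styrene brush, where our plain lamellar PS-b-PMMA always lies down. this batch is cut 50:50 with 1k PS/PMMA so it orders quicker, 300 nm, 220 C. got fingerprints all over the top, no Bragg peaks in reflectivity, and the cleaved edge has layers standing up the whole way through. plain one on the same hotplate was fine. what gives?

My bet is the 1k homopolymers. A brush that lays plain lamellae flat can stand them up in a blend like yours, even through 300 nm. The likely reason is that chain ends favour a hard wall, so very short chains gather at the substrate. Flat layers on your PS-rich brush would shut the short PMMA out, while standing layers let both homopolymers reach it. The top surface is also nearly neutral at 220 C, so nothing makes the layers lie down. Standing layers would explain the missing Bragg peaks too.

Try a strongly selective floor, whose preference may be enough to outweigh this. Freshly plasma-cleaned bare oxide is easiest and attracts PMMA, or use a pure PS brush. Then bake at 180 to 190 C, where the top favours PS more, starting with an hour under nitrogen or vacuum. Use fresh films, since standing layers are slow to turn over.

The other candidate is homopolymer evaporating at 220 C, which can drive ordering down from the top. Measure thickness before and after baking. A drop of more than a few percent points that way, and the cooler bake helps there too.

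To separate them, run four chips of the blend, with brush and bare oxide each at both temperatures. If oxide fixes it at both, the floor was the problem. Look for terraces, no fingerprints and returning Bragg peaks.

If it still stands up, cut to 20 to 30% homopolymer, try 3k to 5k chains, or go back to plain diblock. Recheck the period, since blending can move your reflection peak.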